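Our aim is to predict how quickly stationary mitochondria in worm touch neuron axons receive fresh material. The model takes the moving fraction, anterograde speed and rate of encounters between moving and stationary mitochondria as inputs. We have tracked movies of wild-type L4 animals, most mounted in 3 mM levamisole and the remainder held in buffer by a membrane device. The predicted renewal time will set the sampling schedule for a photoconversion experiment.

Only drug-free recordings will supply the model's inputs. Levamisole can roughly double the moving fraction and increase encounters despite slowing anterograde travel, so pooling could predict renewal too early. For each untreated animal, we will separately calculate moving over total mitochondria, anterograde speed, and encounters per stationary mitochondrion per hour. Because the effect on turnover is uncertain, we will also fit the model to new device-only, drug-only and combined groups, with device pressure fixed. A shift shared by both treated groups will implicate the drug. Sampling times will follow the untreated estimate.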